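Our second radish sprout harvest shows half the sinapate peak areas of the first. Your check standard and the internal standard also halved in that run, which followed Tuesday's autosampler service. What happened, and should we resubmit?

Most likely our autosampler has been injecting about half the set volume since the service. Your sprouts can't have affected our check standard, so there's no need to resubmit yet.

1. We'll check the injection volume and the syringe and loop settings, then purge any air and check for leaks and correct needle depth.
2. We'll reinject the check standard to confirm its area has recovered. If it hasn't, we'll try a fresh standard and check the detector.
3. We'll then rerun your vials, and only need more extract if too little remains or it has degraded.

Meanwhile, compare the harvests using the ratio of sinapate to internal standard, which cancels injection volume. Since both halved, your harvests are probably much the same. Keep any spare extract frozen and dark.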